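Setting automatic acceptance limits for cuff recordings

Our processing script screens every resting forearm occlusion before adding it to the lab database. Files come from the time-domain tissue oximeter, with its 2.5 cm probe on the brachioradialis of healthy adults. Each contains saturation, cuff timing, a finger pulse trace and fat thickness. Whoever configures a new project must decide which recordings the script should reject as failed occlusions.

The natural first choice is to require a large drop, say 20 points in three minutes, based on continuous-wave papers or muscle oxygen consumption. That would discard most of our valid recordings. Set the limits as follows.

1. Center expectations on about 4 points per minute for arms with roughly 4 mm of fat. Rates depend heavily on the device, and time-domain readings can fall less than half as fast as a clinical monitor's despite their depth sensitivity.

2. Multiply rate by duration to obtain the expected drop. Three minutes removes about 12 points, so a fall from 70% to 58% must pass.

3. Reject an occlusion when the finger pulse persists. This tests blood flow independently, whereas a shallow decline can be entirely normal.

4. Derive review limits from first-minute slopes in pulse-confirmed pilot runs, because our starting figure is thinly supported. Do not use 3 to 5 points per minute as cutoffs, since that covers only the middle half of people.

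5. Reset the limits whenever the instrument, spacing, muscle or fitting model changes, because each can alter the slope.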